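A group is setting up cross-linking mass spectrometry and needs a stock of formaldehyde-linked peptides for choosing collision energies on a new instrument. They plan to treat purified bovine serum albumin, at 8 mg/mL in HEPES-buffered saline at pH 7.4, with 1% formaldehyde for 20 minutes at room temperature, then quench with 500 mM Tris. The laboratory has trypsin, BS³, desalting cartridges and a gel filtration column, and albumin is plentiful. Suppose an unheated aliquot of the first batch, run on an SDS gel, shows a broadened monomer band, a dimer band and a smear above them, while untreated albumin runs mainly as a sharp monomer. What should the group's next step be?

The untreated albumin runs mainly as a sharp monomer, so the dimer and smear are reasonably attributed to formaldehyde. SDS should separate noncovalent aggregates, and the control argues against pre-existing disulfide dimers as the explanation. The broad monomer fits a mixture of surface modifications and internal links that restrict unfolding.

At 8 mg/mL, some links may join molecules that merely collided. That would matter for a structural study, but such peptides are perfectly useful for choosing collision energies. Internal links also yield joined peptides, so isolating the dimer would throw away useful material. BS³ would give sturdier links, but with the wrong fragmentation chemistry.

What matters now is whether the links reach the spectrometer. Tris traps formaldehyde, and the more labile adducts can drain away while the protein sits in it. Heating would speed reversal, so the unheated gel says nothing about survival through a hot denaturation. Prompt buffer exchange and mild handling should preserve the more stable links.

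Trypsin will then miss some modified lysines, but albumin has many cleavage sites, and plenty remains monomeric after this short treatment, so I don't expect an indigestible network. Some links will probably be lost at 37 °C, and some large peptides will stay on the desalting cartridge. With abundant albumin, partial losses are tolerable.

The surviving pairs will be a minority among linear peptides, though their higher charge helps in selecting them. They could still vanish in the analysis if the search assumes only a methylene bridge adding 12 Da. Two formaldehyde-modified sites could also join with a net gain of two carbons, so I would allow 24 Da too. Either shift can occur on a single peptide, so mass alone won't establish a pair.

I would go ahead and digest this batch, first removing the quench by gel filtration and pooling all the protein, then reducing, alkylating and trypsinizing without exceeding 37 °C, and finally desalting and freezing aliquots. Before tuning, I would run one aliquot to confirm linked pairs with fragments from both partners. I am confident the cross-linking worked, and reasonably confident that enough will survive to make a useful stock.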